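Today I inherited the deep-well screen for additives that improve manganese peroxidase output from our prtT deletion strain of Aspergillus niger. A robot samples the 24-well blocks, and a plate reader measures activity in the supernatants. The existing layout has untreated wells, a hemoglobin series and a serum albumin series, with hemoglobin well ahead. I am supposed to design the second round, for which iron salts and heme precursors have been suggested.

Albumin is the only heme-free protein on this plate. It tends to recover little of hemoglobin's benefit, whereas soy or milk can recover all of it in a ΔprtT host. I could therefore waste a whole round on precursors for cells that already make enough heme.

I will give those wells to dose series centred on 5 g/L soy protein and 7.5 g/L skim milk, both from 50 g/L stocks autoclaved for 15 minutes. Hemoglobin gets matching protein doses and must be filtered, since autoclaving it can cost over half the titre. I also need untreated wells and hemin with and without soy. Every well gets 5 g/L casamino acids to help separate out simple nutrition.

On each of four days, I will subtract blanks and divide each protein's gain over untreated wells by hemoglobin's gain. A ratio around one or higher tells me added heme is dispensable.

Hemin may do nothing, but reports conflict, so I will check with a fresh solution. Precursors earn a place only if it helps.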